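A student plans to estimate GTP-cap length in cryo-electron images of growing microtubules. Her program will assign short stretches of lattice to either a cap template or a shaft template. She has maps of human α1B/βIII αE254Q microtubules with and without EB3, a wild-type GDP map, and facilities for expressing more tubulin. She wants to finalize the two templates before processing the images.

**Question 1. Can either mutant map serve as her cap template?**

Neither is a good choice. Although αE254Q is the smallest catalytic change, the pure protein curves, grows roughly half again as fast as wild type and nucleates nearly three times as fast. Its expansion is about 0.8 Å, against 1.7 Å for the best mimic. A template so close to the GDP lattice could misplace the cap boundary. Adding EB3 changes both rise and twist, concealing the shortfall.

**Question 2. How should she make and validate a better specimen?**

She should make Q the minority partner of αE254N, starting at 2 µM Q and 8 µM N with 1 mM GTP.

1. She grows microtubules from seeds at constant total tubulin with about 40 nM fluorescent EB3, covering 5–30% Q closely and including each pure mutant and isotype-matched recombinant wild type.
2. She fits plus-end speed against Q fraction with a saturating exponential and picks the wild-type match that gives straight, uniformly labelled polymer.
3. She varies concentration C and fits v = (8 nm/13)(kon·C − koff), expecting kon near 4 per µM per second at 30 °C.
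4. She compares untuned properties with wild type. For nucleation, she uses the slope of inverse time to 10% of maximum turbidity against concentration. She also checks persistence length and looks for mostly 13 protofilaments in glycerol-free buffer.
5. She verifies pellet composition by mass spectrometry against known mixtures.

**Question 3. How should she build and interpret the template?**

She should reconstruct undecorated, 13-protofilament mixed microtubules without imposing symmetry. She can expect a rise near 83.2 Å, versus 81.5 Å for GDP, with both twists near +0.1°. Her cap lengths will remain dependent on a mimic. No high-resolution native cap structure exists, and the mixture binds EB3 about threefold more tightly than real ends.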